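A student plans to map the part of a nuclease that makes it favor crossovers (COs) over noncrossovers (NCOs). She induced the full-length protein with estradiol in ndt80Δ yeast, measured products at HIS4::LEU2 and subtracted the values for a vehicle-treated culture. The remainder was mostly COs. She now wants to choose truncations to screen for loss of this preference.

**1. Has she established a preference to map?**

She has not. Double-strand breaks continue during arrest, feeding NCO production in her control. The induced enzyme probably cuts some of the young intermediates behind those NCOs. Subtraction therefore removes background that never formed in the induced cells, and even an unbiased enzyme can appear CO-specific.

**2. What should she do before cloning truncations?**

She should retest the full-length protein in a REC104-FRB anchor-away background. When 80–85% of cells show complete Zip1 synapsis, she adds 1 µg/mL rapamycin to end breakage. Once products level off, roughly an hour later, she samples and adds 4 µM β-estradiol. Four hours afterward, she divides that culture's CO increase by its NCO increase. Junctions and both products must stay level in a portion given only rapamycin.

**3. Which outcome would justify the screen?**

A reproducible ratio well above one would justify it. A ratio near one leaves no strong preference to map, although a single hotspot with few replicates cannot exclude a slight one.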